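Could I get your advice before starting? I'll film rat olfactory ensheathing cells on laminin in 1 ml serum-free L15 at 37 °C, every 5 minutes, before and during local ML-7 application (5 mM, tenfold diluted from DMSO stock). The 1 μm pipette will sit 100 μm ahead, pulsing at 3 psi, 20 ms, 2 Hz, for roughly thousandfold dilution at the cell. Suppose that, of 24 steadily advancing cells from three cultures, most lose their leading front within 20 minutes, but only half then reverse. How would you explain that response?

My first question is whether the delivery alone could collapse a front. The pipette holds 10% DMSO, which becomes about 0.01% at the cell, well below levels that usually disturb motility. Brief 3 psi pulses through a 1 μm tip eject roughly picolitres or less, and that flow should be very weak 100 μm away. Neither plausibly collapses most fronts, and a pipette containing 10% DMSO would check both.

Could drug build up and erase the gradient? Twenty minutes gives 2,400 pulses, or roughly a few nanolitres in 1 ml. That makes tens of nanomolar at most, against about 5 μM locally, a reasonable concentration for inhibiting myosin light chain kinase.

I would therefore read this as a real response to ML-7. The front receives the most drug and probably loses the myosin II activity that stabilizes its adhesions and lamella, although one inhibitor cannot prove the target. Reversal requires a further step, building a new front at the opposite end. Cells with an active rear process may manage that quickly, while others stall or need longer than the recording. Frequent collapse with only half reversing is thus coherent, and I would score the two separately and keep filming the stalled cells.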